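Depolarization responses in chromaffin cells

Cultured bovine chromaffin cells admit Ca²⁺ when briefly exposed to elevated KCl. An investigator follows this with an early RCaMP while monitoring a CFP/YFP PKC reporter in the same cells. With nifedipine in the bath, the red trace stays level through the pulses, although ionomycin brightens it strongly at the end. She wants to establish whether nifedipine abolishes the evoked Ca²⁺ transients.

The answer requires a more sensitive indicator. Occupancy is approximately Cⁿ/(Kdⁿ + Cⁿ), where C is free Ca²⁺. Taking n as 2, a transient from 50 to 150 nM spans about 2% of RCaMP's range (Kd near 1 μM) but 40% of YC-Nano50's (Kd near 50 nM). Ionomycin shows only that large rises are visible.

Prepare sister cultures expressing YC-Nano50 and RCaMP, omitting the spectrally overlapping PKC reporter. Deliver identical pulses with and without nifedipine, adding it beforehand and to every wash. Normalize the background-subtracted yellow/cyan ratio and red intensity to baseline, and verify that both follow each drug-free pulse. Score transients from YC-Nano50, requiring reversible rises timed to KCl and larger than buffer-only artifacts.

A response in YC-Nano50 alone means that transients persist in the sister cultures, although their size may have changed. If neither indicator responds, exclude resting saturation of YC-Nano50 before reporting none detectable. Evidence for missed spikes is limited to H89 in MIN6 cells, so let the paired recording decide for this preparation.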